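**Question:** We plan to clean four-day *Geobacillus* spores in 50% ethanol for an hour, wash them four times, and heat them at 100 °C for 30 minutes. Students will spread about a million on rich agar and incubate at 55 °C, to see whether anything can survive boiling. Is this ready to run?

**Best answer:** You are heating living material before testing it, which can remove a fragile activity while sparing hardier ones. Cold can do something comparable, as when chilled mouse brown fat loses resting heat output, for unknown reasons, yet keeps its stimulated output.

In these spores, ethanol or heat alone activates germination in buffered sugar, whereas ethanol followed by heat cuts it to 5% or less. That may well happen to yours. To mislead anyone, however, it needs an experiment whose answer depends on the sugar response.

Your students are asking whether any survivors grow on rich agar. Ethanol-purified and water-washed spores show similar heat resistance by plate count, and even a small fraction of your inoculum would give obvious growth. Run the plan as written, and score each plate for growth or no growth.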